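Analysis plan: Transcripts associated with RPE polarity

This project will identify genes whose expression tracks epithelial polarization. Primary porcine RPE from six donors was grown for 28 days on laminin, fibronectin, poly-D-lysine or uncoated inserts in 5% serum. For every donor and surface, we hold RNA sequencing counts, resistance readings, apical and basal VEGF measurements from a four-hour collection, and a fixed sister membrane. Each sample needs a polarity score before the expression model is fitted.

The customary score would be the basal:apical VEGF ratio, but after four hours it can be flat or inverted in polarized cells on coated inserts. Using it could cause genes that respond to bare membrane to be reported as polarity genes. We will therefore score localization of the basolateral protein BEST1.

1. Sister membranes will be cryoprotected, cross-sectioned at 10 µm, stained for BEST1 and nuclei, and imaged at about 63×.
2. The score will be (basolateral summed fluorescence ÷ basolateral signal area) ÷ (apical summed fluorescence ÷ apical signal area). Values above one indicate correct orientation.
3. Expression will be modeled against this continuous score, accounting for donor. We will check whether associations persist after adjustment for surface.
4. Surfaces whose mean scores differ by no more than donor variation will be reported as tied. If scores barely vary across samples, we will report that these data offer little power to identify polarity genes.

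Resistance, ZO-1 continuity and actin organization will serve as quality checks. Volume-corrected VEGF will be reported alongside them, but will not be used to reclassify samples.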